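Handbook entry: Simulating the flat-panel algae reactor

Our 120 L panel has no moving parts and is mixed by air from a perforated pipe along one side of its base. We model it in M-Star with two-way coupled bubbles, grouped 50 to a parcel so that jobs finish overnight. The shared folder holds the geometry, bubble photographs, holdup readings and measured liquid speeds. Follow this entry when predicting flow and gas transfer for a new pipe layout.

1. Set the third-law coupling exponent n to 1 before anything else. A parcel of N bubbles pushes like N^n bubbles, and M-Star's default has been 0.5, so check your version. Bubbles drive this panel just as they drive an airlift, and letting 50 push like seven can cost about half the circulation.

2. Keep parcels as small as the queue allows, since large ones bias kLa. This cannot replace step 1, because even parcels of ten should lose about a third of the velocity at the default.

3. Run one case with individual bubbles, and compare time-averaged velocity, holdup and kLa separately. Sluggish liquid retains gas longer, so kLa can look right when the flow is wrong.

4. Inspect for an unstable surface and local gas fractions above one. Full coupling can overload single cells, especially at production scale.

5. If necessary, lower n slightly and record the transmitted force fraction, N^(n−1), because a small reduction removes a lot of force.

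6. Validate N and n together against measured speeds and holdup, since individual tracking can miss swarm effects.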